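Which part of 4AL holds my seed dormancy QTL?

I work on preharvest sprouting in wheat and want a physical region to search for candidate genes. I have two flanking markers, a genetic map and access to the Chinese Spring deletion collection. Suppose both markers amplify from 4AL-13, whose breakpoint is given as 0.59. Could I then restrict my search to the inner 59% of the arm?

Not on that evidence. Although 4AL-13 looks like a terminal deletion, it retains sequence from near the tip. If your markers lie in that sequence, you would search far too close to the centromere.

You may wonder why the sequence is still there. The likely explanation is a reattached fragment too small to see by banding, though that attachment is inferred from markers. Your decision doesn't depend on it, because the sequence is present and will amplify however it is carried. Replication won't help, and a distal control marker exposes the problem only if it falls within the retained piece.

For a quick check, assay both flanks in 4AL-13 and an independent line broken clearly farther out, with the controls below. Repeatable presence in only 4AL-13 makes the proximal call unsafe. To find the actual region, proceed as follows.

1. Run the deletion series side by side with euploid DNA, a nulli-tetrasomic lacking 4A and arm-specific controls. Include plenty of other 4AL markers along with your two.

2. Order the breakpoints so that markers surviving larger deletions also survive smaller ones. Let this override the published fraction lengths, which misorder several distal breakpoints and give identical values to lines with different content.

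3. Count a flank as proximal to a breakpoint only if that line and all those broken more distally retain it. This is the step that protects your search most.

4. If 4AL-13 has a flank that less deleted lines lack, and no reordering resolves it, suspect the retained fragment. Give that marker its own bin using the other lines.

5. Compare the result with your genetic map. Be suspicious of a supposedly proximal flank matching 7AS and 7DS, since distal 4AL carries a segment from 7BS.

Then draw your candidate genes from the region spanning the two flanks' bins, as placed by the whole panel.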